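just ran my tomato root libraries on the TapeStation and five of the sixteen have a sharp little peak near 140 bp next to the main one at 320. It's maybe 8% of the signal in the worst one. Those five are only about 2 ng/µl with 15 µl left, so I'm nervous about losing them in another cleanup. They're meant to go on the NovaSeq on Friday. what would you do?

I'd pool first, then do one 0.8x bead cleanup on the pool. That peak is almost certainly adapter dimer, which clusters preferentially on patterned flow cells. And 8% by mass at that size is about 17% of the molecules, so it's worth removing.

You have more material than it feels like: 2 ng/µl at 320 bp is roughly 9 nM, and pooling makes recovery more reliable.

- Pool all sixteen by the molarity of the main peak only, using at most half of each weak library so you have a backup.
- Bring the pool to at least 50 µl, measure the volume and add 0.8 volumes of well-mixed AMPure XP or equivalent. Save the supernatant until QC passes.
- Wash twice with fresh 80% ethanol, dry briefly without letting the pellet crack, and elute in 20 to 30 µl of 10 mM Tris. Expect to lose roughly 20 to 40%.
- Rerun the TapeStation and quantify, ideally by qPCR. Aim for dimer below about 0.5%, and repeat the cleanup if a clear peak remains.

Ask the facility today for their minimum volume, concentration and dimer limit, as they may do the cleanup for you. If they need separate tubes, ask to submit the five as one cleaned subpool. I'd avoid extra PCR before cleanup, since it favours the dimer. This should leave you comfortably on track for Friday.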